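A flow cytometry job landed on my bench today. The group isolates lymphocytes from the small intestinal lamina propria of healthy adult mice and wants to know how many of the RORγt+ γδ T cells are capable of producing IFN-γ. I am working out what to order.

Mouse IL-23 goes on the order first. Unprimed, these cells will look nearly negative after PMA/ionomycin. Even IL-12, the customary IFN-γ inducer, reveals fewer producers, chiefly because it is poorer at bringing out those that also make IL-17.

My plan is therefore 3 hours at 37°C in IL-23 (40 ng/mL), with secretion unblocked. Only then do I add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL). After 3.5 more hours, I stain for both cytokines and count every IFN-γ+ cell in the gate, whether or not it has IL-17A.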